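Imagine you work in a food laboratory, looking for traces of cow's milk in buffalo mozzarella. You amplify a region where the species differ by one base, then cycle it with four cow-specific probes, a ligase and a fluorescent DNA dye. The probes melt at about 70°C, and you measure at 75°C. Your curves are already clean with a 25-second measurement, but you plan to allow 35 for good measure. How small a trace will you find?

You may now need about three times as much cow DNA to see it. Why? Your ligase stays active while the camera works. Even above their melting temperatures, probes probably settle briefly on buffalo DNA or each other and get joined. Those mistakes multiply and bury faint positives.

So count measuring time as ligation time, and use the least your instrument reliably allows. Also shorten one probe on each strand until it melts around 66°C. The supporting evidence is slim, so check your own limits at each timing with pure buffalo replicates and known blends.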